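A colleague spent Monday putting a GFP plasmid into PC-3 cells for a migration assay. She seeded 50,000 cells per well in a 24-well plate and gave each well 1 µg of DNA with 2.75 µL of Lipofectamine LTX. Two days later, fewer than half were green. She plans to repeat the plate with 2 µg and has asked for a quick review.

She should go the other way. PC-3 takes up plasmid readily, and the surplus probably triggers DNA-sensing defenses that suppress expression. A tenth of her dose may turn a green minority into roughly two thirds.

She should compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, keeping 2.75 µL of lipid in every well and adding no carrier, which is also foreign DNA. The evidence is narrow, so she should score her own construct at 24 and 48 hours and adopt the lowest dose on the plateau of percent positive.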